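A cancer biologist would naturally assume that a gene activator that fails on its DNA binding site is broken. Yet a mutant of the protein EWS/FLI can be almost silent on an isolated DNA repeat and fully active on the natural promoter containing it. Nearby factors possibly make up the deficit.

Students of bile acids meet something similar. Their receptor FXR can appear to ignore the coactivator proteins it normally recruits until its companion, RXR, is added to the assay, possibly stabilising the encounter. In both fields, a component performs worse alone than in its usual company.

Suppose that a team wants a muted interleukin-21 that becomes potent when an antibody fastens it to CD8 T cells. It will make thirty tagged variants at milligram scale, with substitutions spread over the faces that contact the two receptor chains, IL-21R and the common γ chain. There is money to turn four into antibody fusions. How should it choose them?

The convenient screen would use one purified chain, the equivalent of the bare repeat or of FXR without RXR. A variant could fail there while the other chain still holds it on cells. The team would then pay to restore an attachment that was never lost.

That happens with IL-12, where a weakened mutant that still binds cells gains next to nothing from targeting, probably because antibodies replace only the initial capture. Whether interleukin-21 follows suit needs testing.

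The team should choose by loss of binding to intact cells carrying both chains, since low potency or poor single-chain affinity is insufficient. A flow cytometry titration beside wild type, initially from 10 pM to 1 µM, provides the ranking. Four poor binders that retain high-dose signalling should then be compared as targeted and irrelevant-antibody fusions.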